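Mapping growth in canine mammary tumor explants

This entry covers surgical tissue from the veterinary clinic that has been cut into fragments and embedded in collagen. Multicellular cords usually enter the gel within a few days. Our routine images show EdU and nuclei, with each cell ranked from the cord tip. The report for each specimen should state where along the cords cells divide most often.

1. Calculate G2/S at every rank, using cytoplasmic cyclin B1 without phospho-histone H3 over EdU. A tipward rise suggests that cells replicate behind and advance in G2, so weakly labeled tips may divide most.
2. Do not substitute two-color FUCCI, because its shared S/G2 signal masks the shift.
3. Pulse EdU for 15 to 120 minutes and fix without delay. Drift places older, EdU-negative G2 cells nearest the tip.
4. Verify with time-lapse divisions per cell-hour before reporting, because results elsewhere conflict and dog tissue may behave differently.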